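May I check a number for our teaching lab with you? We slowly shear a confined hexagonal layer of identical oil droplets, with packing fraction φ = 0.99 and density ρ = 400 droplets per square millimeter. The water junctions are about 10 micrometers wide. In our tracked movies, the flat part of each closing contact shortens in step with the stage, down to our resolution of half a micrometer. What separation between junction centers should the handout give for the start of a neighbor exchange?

Use the classical rule that exchange begins when the junctions touch. It underestimates the separation when contacts collapse abruptly with a sizable flat part left, as can happen in dense, confined emulsions at about one junction width. Your contacts follow the stage down to a twentieth of that width, so there is no early collapse to allow for.

For ordered, identical droplets, ℓ = 2.0√((1−φ)/ρ). Your values give 2.0√(0.01/400) millimeters, or 10 micrometers, which agrees with your junction width. Put that figure in the handout.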